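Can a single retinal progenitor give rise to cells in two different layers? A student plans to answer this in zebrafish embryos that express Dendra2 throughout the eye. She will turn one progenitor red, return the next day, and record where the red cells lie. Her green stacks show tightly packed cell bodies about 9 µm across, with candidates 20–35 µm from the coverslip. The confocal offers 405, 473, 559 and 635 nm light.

Red cells in two layers imply a shared parent only if one cell was red initially. The marking method follows from that requirement.

With 405 nm light, the conversion rate is proportional to intensity. Away from focus, intensity falls as 1/A, where A is the beam's cross-sectional area, but the illuminated area grows as A. Total conversion per plane therefore stays roughly constant. Lower power does not change this geometry, and unrelated neighbors can later pass for sisters.

In primed conversion, blue light creates an intermediate lasting milliseconds, which red light converts. In a simple unsaturated model, the rate follows the product of both intensities. Conversion per plane then scales as A × (1/A)² = 1/A, peaking at focus. This probably explains why an unmodified confocal can confine it to about 4–8 µm axially.

The procedure follows:

1. Keep the focus tight with an NA 1.30 objective. Choose a cell near 20 µm deep, and within 50 µm. Lower NA or greater depth can make the zone wider than a cell.
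2. Measure 2–4 µW of 473 nm light and 1–2 mW of 635 nm light at the sample, about 1:500.
3. Scan at about 2 µs per pixel, since slower scans broaden the zone.
4. Run both lasers simultaneously over a 4–5 µm circle centered inside the cell body, for several seconds to a minute. Check with 559 nm excitation between bouts.
5. If the signal is faint, scan longer or repeat after half an hour. Extra blue power bleaches Dendra2.
6. Use spare embryos to find the shortest exposure still detectable the next day.
7. Inspect side views immediately, and score only embryos that start with exactly one red cell.

The widths come from gels, and evidence in living tissue is limited, so also check that marked progenitors divide normally.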